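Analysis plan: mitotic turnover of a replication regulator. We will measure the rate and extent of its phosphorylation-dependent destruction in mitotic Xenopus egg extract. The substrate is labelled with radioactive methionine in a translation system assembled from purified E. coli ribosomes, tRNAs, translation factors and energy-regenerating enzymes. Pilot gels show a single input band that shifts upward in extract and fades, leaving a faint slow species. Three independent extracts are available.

A slow residue needs extra care when the substrate comes from reticulocyte lysate. Kinases in that lysate can phosphorylate the protein during translation, giving it a head start toward a hyperphosphorylated form that may escape degradation. In that situation, one compares untreated substrate with a portion treated with bead-bound alkaline phosphatase.

Our substrate is made from purified bacterial components, which do not include those protein kinases. It enters the extract without that head start, so we will use it without phosphatase treatment and analyse the decay in the usual way.

1. We will remove free radioactive methionine on a desalting spin column (about 6 kDa cutoff) equilibrated in 20 mM Tris-HCl, pH 7.5.
2. We will add 2 µL of substrate to 18 µL of mitotic extract at 25°C, keeping radioactivity similar between reactions. Samples of 2 µL will be taken from time zero through about an hour.
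3. Interphase extract and proteasome-inhibited mitotic extract will run in parallel to test whether loss depends on mitosis and on the proteasome.
4. We will treat immunoprecipitated protein with lambda phosphatase to confirm that the shifts acquired in extract reflect phosphorylation.
5. After background subtraction, the fraction remaining will be the signal in all phosphorylated and unphosphorylated forms divided by that sum at time zero. Measuring only the starting band would count an upward shift as destruction.
6. We will report the initial rate and final level for each extract. If the curve has levelled off, the degradable fraction will be one minus the plateau.

Bacterial translation does not remove variation between experiments, so we will use all three extracts and one lot of translation reagents. Calcium and EGTA will be standardized, because calcium too low to trigger cyclin B destruction can still accelerate substrate loss.

Any persistent slow species will be reported as an outcome of incubation in the extract, with no claim that it also persists in cells.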